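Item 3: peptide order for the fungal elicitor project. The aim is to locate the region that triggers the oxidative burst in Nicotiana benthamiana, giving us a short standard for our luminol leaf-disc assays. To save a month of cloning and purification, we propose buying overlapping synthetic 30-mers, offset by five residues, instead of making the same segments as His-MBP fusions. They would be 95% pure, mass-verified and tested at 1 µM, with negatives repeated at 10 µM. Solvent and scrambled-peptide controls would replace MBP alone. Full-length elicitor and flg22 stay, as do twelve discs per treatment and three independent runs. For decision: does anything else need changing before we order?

With 30-mers offset by five residues, neighbours share 25, so every continuous stretch of up to 26 residues appears intact in at least one peptide. That comfortably covers a motif the size of flg22, and adjacent positives would help define its boundaries.

What might be lost by giving up the fusions? Activity that requires a folded surface, distant disulfide partners or fungal glycosylation could escape the peptides. However, the same short segments attached to bacterially expressed MBP would have essentially the same limitations. If the full-length elicitor works and every peptide fails, that would suggest that a simple short standard is not readily available. It would not mean that a month of cloning had been the better route.

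Could a real motif be missed through insufficient dose? Peptide elicitors commonly act at nanomolar concentrations, so 1 µM is a reasonable screen, and repeating negatives at 10 µM leaves room for weaker activity or imperfect solubility. Overlap also means that a short motif will appear in several sequence contexts, reducing dependence on one awkward peptide.

What about misleading positives? Mass verification and 95% purity are appropriate for mapping, and residual counterions will be very dilute. The solvent control covers the vehicle, while scrambled peptides test whether charge or composition alone explains a response. A stray contaminant would be unlikely to track a shared sequence through neighbouring peptides. Synthesis also avoids the bacterial elicitors that can accompany recombinant proteins, and without a fusion partner, MBP alone has nothing to control for.

Leaf discs vary considerably, but twelve per treatment across three independent runs should reveal a response strong enough to serve as a standard. Flg22 shows that the tissue and detection chemistry work, and the full-length protein shows that the plants respond to this particular elicitor.

The substitution saves time and tests the material in the form you ultimately want to use. Nothing else needs changing, so place the order.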